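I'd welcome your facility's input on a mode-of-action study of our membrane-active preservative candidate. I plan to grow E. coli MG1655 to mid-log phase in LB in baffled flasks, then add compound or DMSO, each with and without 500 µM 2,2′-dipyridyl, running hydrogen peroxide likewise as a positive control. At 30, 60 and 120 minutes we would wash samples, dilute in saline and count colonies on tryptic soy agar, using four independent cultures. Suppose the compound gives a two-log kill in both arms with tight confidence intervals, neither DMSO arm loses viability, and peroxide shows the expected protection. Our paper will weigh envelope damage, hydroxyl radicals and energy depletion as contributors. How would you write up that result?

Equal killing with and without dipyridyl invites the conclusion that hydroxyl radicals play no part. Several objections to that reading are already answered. The chelator works against peroxide in LB, it is not lethal alone, and the counts are precise. Which assumption remains untested? The argument needs dipyridyl to lower radicals harmlessly in cells exposed to the preservative, and neither control contains those cells.

Extrapolating seems reasonable, and its failure came to light only through experimental testing of this chelator. With a membrane-active compound, dipyridyl can raise both the radical signal and killing while passing both kinds of control. Evidence for this is limited, and other such compounds show ordinary protection, so each needs its own check. Unchanged survival might therefore reflect failed suppression, and it cannot favour envelope damage or energy depletion.

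The write-up should read: "Dipyridyl did not alter killing, but radical suppression was not verified, so hydroxyl radical involvement remains unresolved." Then compare aerobic and anaerobic killing without chelator, using anaerobic starter cultures and oxygen-purged medium. An undiminished kill would show that reactive oxygen is not required, although it could still contribute in air.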